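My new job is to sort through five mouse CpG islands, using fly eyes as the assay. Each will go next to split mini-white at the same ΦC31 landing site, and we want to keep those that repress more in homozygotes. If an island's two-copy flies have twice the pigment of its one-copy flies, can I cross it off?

I can't yet. At some Drosophila sites, this reporter alone rises severalfold, up to about tenfold, in homozygotes. Against a tenfold rise, a doubling would leave just a fifth of the predicted pigment, and I'd be discarding a good candidate.

So I need a sixth line, carrying the reporter without an island at that same site, matched for age and sex. After subtracting background, I'll calculate heterozygote over homozygote pigment for each island and divide by the sixth line's ratio. Islands scoring well above 1 go on my shortlist.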